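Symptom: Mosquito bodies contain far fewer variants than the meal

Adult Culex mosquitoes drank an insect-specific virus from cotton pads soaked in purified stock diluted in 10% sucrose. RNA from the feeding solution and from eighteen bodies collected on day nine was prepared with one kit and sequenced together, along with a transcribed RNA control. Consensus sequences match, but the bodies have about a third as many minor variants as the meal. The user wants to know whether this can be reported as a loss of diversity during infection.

Assessment: The meal is a suitable baseline. A diverse input needs extra scrutiny when its RNA has been recovered from blood. Some bloodmeal batches carry false, low-frequency G>U calls, probably from guanine oxidation, and these exaggerate the apparent loss in mosquitoes. Here the virus was delivered in sucrose, so the input RNA never touched blood. That source of error is absent, and the ordinary comparison applies.

Action:

1. Trim and align all libraries with the same settings, and restrict the comparison to positions that are well covered in both the meal and the bodies.
2. Check the number of viral genome copies that went into each library. A body with very little template can lose rare variants during sample preparation, however deeply it is sequenced.
3. Downsample to matched depth, since deeper libraries reveal more rare variants.
4. Call variants separately in each sample. Use the transcribed RNA control to estimate background error, and retain low-frequency calls that exceed it. Apply the same criteria throughout, treating G>U like any other substitution.
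5. Calculate nucleotide diversity at each site as approximately 1 − Σp², where p is the frequency of each allele. Average over all the shared positions, including those without variants.
6. Compare each body with the meal, and report the spread among mosquitoes. Record which input variants were retained, which were lost and which variants are new. Examine both counts and nucleotide diversity, because a few surviving variants can rise in frequency while the total number falls.

Interpretation: If the reduction persists at matched depth with adequate template, report it as a loss of variants during infection. It is consistent with a bottleneck, although counts alone cannot distinguish chance loss from purifying selection. There is no need to obtain a replacement baseline or remove a substitution class.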